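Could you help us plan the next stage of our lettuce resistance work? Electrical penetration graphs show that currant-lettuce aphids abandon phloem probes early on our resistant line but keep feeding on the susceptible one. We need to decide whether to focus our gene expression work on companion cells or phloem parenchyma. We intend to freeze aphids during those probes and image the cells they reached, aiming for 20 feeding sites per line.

Your choice of tissue depends on the stylets staying put, and nitrogen poured directly on an aphid tends to dislodge it and withdraw them. Mount the leaf and tether so that they rotate together, and hang the aphid beneath the blade. At the target waveform, pour liquid nitrogen on the upper surface while recording.

Budget at least 40 to 60 freezes per line, plus dissection spares, because only one in two or three will retain stylets. This practice comes from experience with thin melon leaves, so first check retention and tissue preservation in lettuce.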